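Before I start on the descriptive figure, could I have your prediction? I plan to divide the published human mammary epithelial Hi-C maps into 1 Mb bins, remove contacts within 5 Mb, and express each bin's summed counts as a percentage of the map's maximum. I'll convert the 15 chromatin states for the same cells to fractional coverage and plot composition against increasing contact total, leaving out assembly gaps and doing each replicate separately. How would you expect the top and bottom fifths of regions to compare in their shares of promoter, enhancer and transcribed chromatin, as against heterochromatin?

The main thing differing between your fifths, besides contact behaviour, is how readily their DNA yields reads. Accessibility, restriction-site density and mappability vary between bins, and dividing by the map's maximum cancels none of that because it leaves the ranking unchanged. However, open chromatin generally digests well and repetitive, inactive sequence maps poorly, so these effects probably reinforce the tendency of active regions to make distant contacts. They limit the mechanistic interpretation more than the descriptive prediction.

I also considered whether 1 Mb bins could manufacture a trend. Promoters and enhancers are much smaller, but they cluster in active domains on roughly that scale, and fractional coverage treats every bin alike. Averaging will soften the extremes and smooth the curve, but is unlikely to create or reverse the difference.

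I expect the top fifth to have larger shares of promoter, enhancer and transcribed chromatin, and the bottom fifth to be dominated by heterochromatin/low signal, with similar patterns in both replicates. Promoters will remain a small share, and heterochromatin may still be the largest single category even at the top. Label the axis as relative Hi-C contact counts, and go ahead with the figure.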